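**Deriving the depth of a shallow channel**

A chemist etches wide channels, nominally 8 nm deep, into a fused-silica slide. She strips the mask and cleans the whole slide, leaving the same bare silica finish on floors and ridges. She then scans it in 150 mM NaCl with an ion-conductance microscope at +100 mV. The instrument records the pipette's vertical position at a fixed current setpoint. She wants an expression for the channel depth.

Most people would subtract the floor reading from the ridge reading, and here that is correct.

Each reading is surface elevation plus a standoff d, which depends on charge σ and bias V. For true depth t, subtraction gives

h = t + d(σ_ridge, V) − d(σ_floor, V).

Unequal charges would leave an error, even after averaging polarities, because standoff peaks near neutrality. Here both surfaces are identically finished silica, so the standoffs cancel and h = t.

She should level the image on the ridges, exclude the edges, and report the separation of the two height-histogram peaks.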